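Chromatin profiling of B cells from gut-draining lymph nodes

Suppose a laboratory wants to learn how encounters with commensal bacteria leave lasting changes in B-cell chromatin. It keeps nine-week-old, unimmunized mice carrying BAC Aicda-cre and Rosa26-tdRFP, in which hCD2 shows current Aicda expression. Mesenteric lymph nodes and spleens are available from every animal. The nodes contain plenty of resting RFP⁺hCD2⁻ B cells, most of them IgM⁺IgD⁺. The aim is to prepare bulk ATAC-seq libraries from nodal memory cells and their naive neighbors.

The telling detail is that most labeled cells are IgM⁺IgD⁺, just as naive cells are. Developing B cells can express enough Aicda to trigger Cre without staining for hCD2. They then mature, lose CD93 and circulate through the nodes, still red. A bulk library made from all resting red cells may therefore show mainly naive chromatin.

The first and fourth steps below matter most.

1. Measure the labeled fraction of splenic transitional T2 cells, b, and of mature non-germinal-center nodal B cells, f, in each pilot mouse. Assuming stable labeling and equal survival, b/f approximates the share of labeling inherited from development. Near one, color alone barely selects memory. Cre-negative animals cannot show this background.
2. Gate live singlets and then dump⁻CD19⁺B220⁺CD138⁻ cells. Put CD3 in the dump, since some T cells are red.
3. Narrow to CD93⁻CD43⁻, then CD38⁺GL7⁻, then RFP⁺hCD2⁻ cells. This is only a parent gate.
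4. Require independent evidence of memory by sorting IgM⁻IgD⁻ cells, preferably confirmed with IgA or IgG staining.
5. If unswitched memory is wanted, exclude cells with a marginal zone phenotype and separately collect IgM⁺ cells bearing CD73, CD80 or PD-L2. State that memory cells lacking these markers are lost.
6. When yields are low, pool animals and keep the gate narrow. If a defined antigen suits the question, another option is to immunize, wait at least four weeks and add an antigen probe.
7. Compare JH4 intron mutations in sorted, unlabeled naive and germinal center cells. Score the fraction of sequences mutated, because a few can lift the average. This demonstrates enrichment but does not establish purity.

The evidence for this background comes mainly from marrow and spleen, and laboratories disagree about its extent. Check it in your own animals, repeating the first step for each driver, reporter and age.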